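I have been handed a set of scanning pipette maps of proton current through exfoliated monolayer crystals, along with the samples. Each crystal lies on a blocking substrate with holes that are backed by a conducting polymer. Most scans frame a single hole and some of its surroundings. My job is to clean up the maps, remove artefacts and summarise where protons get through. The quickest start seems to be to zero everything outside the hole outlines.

Before I zero anything, I should ask whether protons landing there have a route to the polymer. Under flat crystal they don't. Under a wrinkle there is a cavity, and if it reaches a hole it may conduct, probably through trapped water. My mask would erase that transport, and averaging it into a blank would inflate the background.

So I need atomic force microscopy height and adhesion maps made after coating, since coating adds wrinkles. They must extend beyond the scans, because a streak that looks isolated could lead to the next hole.

I'll mark ridges a few nanometres high, overlay the settled currents, and check from the barrel current that wetting is comparable. A meniscus-wide line tracking a ridge to a hole stays in as probable transport. Unconnected activity gets investigated for leakage or damage. Only flat support away from ridges and rims goes into my blank, and supported wrinkles get their own log-current histogram.

The evidence is scant and confined to monolayer hBN, so I'll check each ridge without assuming that it conducts.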